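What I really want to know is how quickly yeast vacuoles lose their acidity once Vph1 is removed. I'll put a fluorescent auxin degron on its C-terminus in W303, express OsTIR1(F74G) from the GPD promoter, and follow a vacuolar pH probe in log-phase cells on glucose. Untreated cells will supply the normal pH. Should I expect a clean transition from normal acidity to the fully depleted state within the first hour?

The detail that matters is GPD, the very strong TDH3 promoter, driving my receptor. It gains me nothing, since receptor is already non-limiting with ADH1, and for Vph1 it leaves a larger fraction of the starting protein. It can also increase degradation before induction.

Both ends of my pH curve could suffer. Untreated cells might already be short of Vph1, and surviving pumps might keep acidifying the vacuole afterward. I could mistake incomplete removal for slow proton leakage.

I'll instead integrate one receptor copy under the shortened ADH1 promoter, use Vph1-mIAA7-mNeonGreen, and add 0.5 µM adamantyl-auxin. I can then expect about 90% removal by 30 minutes and over 95% by 60, with some basal loss. How closely pH follows is what the experiment will tell me.

I'll measure Vph1 fluorescence at 0, 30, 60 and 120 minutes, subtract background, and normalize to tagged cells without receptor. Those cells will also provide my reference pH. I'm building the ADH1 strain and plotting pH against the Vph1 actually remaining.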